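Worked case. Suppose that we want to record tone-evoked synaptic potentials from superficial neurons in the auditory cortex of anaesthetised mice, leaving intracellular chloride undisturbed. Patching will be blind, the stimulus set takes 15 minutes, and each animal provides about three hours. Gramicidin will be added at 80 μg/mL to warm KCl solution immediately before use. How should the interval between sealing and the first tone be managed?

The procedure contains an open-ended wait, paid for from a fixed supply of time. Any such wait needs a stopping rule, and it is tempting to adopt one from a better-known version of the technique. But a rule suited to a slow process is expensive in a fast one: after the last likely success, further waiting merely postpones the next try.

The familiar rule here is the 30–60 minutes allowed for perforation in slices. Applied to this experiment, it would waste 20–50 minutes on every failed cell, more than a whole stimulus set takes. The study would collect fewer neurons from each mouse and need more mice.

The right limit cannot be deduced and has to come from experience. Under these conditions, usable patches perforate within about ten minutes, and those whose series resistance still exceeds 100 MΩ at that point reportedly never recover. The evidence is limited, and the contributions of warmth, freshness and concentration are unknown, so keep all three.

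Time each patch from gigaseal formation. Every 30–60 seconds, apply a −10 mV step and estimate series resistance in MΩ as 10 divided by the peak transient in nA. Begin the tones when it plateaus below 100 MΩ. If it remains above that at ten minutes, withdraw and seek another neuron with a new pipette.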